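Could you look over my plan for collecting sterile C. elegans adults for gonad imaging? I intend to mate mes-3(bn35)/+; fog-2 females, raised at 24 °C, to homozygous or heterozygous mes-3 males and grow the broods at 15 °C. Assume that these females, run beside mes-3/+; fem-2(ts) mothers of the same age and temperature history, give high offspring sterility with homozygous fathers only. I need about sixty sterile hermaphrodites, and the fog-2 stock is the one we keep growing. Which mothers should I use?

Use your fog-2 females. The choice of mother is a concern when her background is untested, because the sterility caused by fathers lacking MES-3 is established with mes-3/+; fem-2(ts) mothers and reportedly needs both maternal mutations. Fertile broods from another strain could then be mistaken for zygotic rescue. Your strain, however, already reproduces the effect alongside the fem-2 cross, which qualifies it whatever makes the offspring sensitive. Keep the same temperatures and mating age, retain the heterozygous fathers as controls, and pick your sixty sterile adults from the broods of homozygous fathers.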